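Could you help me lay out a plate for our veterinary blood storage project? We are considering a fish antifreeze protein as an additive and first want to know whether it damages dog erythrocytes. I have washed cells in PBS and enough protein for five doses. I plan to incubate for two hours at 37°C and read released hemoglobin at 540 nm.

The hemoglobin in each supernatant will come from three sources: what was already free, what leaks spontaneously during incubation, and what your additive releases. Spontaneous leakage can be appreciable in plain PBS and lower when protein is present, probably because protein coats the plastic and protects membranes. Subtracting PBS could therefore erase real damage.

Here is the layout I recommend.

1. Pair every dose with equimolar bovine serum albumin (BSA) in identical buffer. These wells define 0% lysis. Many antifreeze proteins are much smaller than BSA, so if yours is, include controls matched by mass too.
2. Add PBS-only and fully lysed wells, and collect a supernatant at time zero.
3. Incubate, pellet the cells and read the supernatants.
4. Convert absorbances to percentages with 100 × (additive − BSA) / (full lysis − BSA), keeping PBS as a separate result.

The protective effect rests on practical observation, and its size for your dog cells needs measuring. Compare PBS with BSA to find it. If they agree, either baseline will do.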